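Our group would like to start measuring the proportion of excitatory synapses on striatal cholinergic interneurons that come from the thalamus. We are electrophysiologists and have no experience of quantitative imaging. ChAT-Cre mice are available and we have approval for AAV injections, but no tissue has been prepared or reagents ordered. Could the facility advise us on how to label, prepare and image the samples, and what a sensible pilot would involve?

We would label the cells sparsely, then count the fraction of their Homer1 puncta (excitatory postsynaptic sites) facing VGLUT2 boutons (mainly thalamic) or VGLUT1 boutons (mainly cortical). Pilot this in three mice.

1. Inject 300 nl of Cre-dependent GFP AAV into dorsal striatum, comparing roughly 10^11 and 10^12 genomes/ml between hemispheres to find separable dendrites.
2. After three weeks, perfuse with 4% formaldehyde, postfix for two hours and cut 50 µm sections.
3. Stain for GFP, Homer1, VGLUT1 and VGLUT2 for three days at 4°C, using four host species, followed by cross-adsorbed secondaries. Include single-label controls, and confirm ChAT expression separately.
4. Image five cells per mouse with a 63x oil objective, 80 nm pixels and 0.3 µm steps. Sample proximal and distal dendrites, since inputs may differ.
5. Mark about 50 Homer1 puncta per cell with the VGLUT channels hidden, then classify each as VGLUT1, VGLUT2 or unassigned. Rotate the VGLUT channels 90 degrees to estimate chance apposition, and treat mice as your replicates.

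Bring us the first sections before staining the rest. If Homer1 is weak on these largely aspiny cells, try PSD-95 with antigen retrieval. To identify a particular source, such as the parafascicular nucleus, add an anterograde tagged synaptophysin AAV there.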